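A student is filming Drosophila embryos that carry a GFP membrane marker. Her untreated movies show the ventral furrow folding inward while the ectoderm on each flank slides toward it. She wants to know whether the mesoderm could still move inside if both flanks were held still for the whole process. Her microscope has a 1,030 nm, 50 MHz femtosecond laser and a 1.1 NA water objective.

**1. How can she hold the flanks throughout invagination?**

She should cauterize them onto the vitelline membrane, focusing exactly where epithelium and membrane meet. With the back aperture filled, she uses about 200 mW there and 40 ms exposures. She draws one anterior–posterior row on each ventrolateral flank, refocusing as the surface curves.

**2. Why not aim just inside the cells?**

A focus only 2–5 μm below the surface gives an anchor that resists and then detaches, presumably because fusion to the membrane is weaker. It looks convincing early, when the flanks barely move anyway. Invagination after detachment could then persuade her that flank movement is unnecessary.

**3. What must she check before interpreting an embryo?**

The depth rule comes from experience, without measured failure rates, so she needs kymographs across both rows throughout invagination. Resumed ventral movement on either side marks release, and that row counts as fixed only until then. If rows release, she corrects depth first. Two intact rows should allow apical constriction but block internalization.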